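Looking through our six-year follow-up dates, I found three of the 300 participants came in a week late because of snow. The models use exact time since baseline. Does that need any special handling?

No, it needs no special handling. Your models use exact time since baseline, so the extra week is already accounted for, and it is only about 0.3% of a six-year interval anyway.

Keep all three participants in with their actual dates. If the delay took them outside a visit window set in your protocol, note it in the deviation log, and otherwise carry on as planned.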